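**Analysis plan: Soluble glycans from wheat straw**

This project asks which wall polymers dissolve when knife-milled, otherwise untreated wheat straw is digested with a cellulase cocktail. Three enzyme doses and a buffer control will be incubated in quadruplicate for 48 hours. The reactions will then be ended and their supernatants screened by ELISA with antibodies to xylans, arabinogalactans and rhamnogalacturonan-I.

Soluble arabinogalactan and rhamnogalacturonan-I signals from raw grasses can drop substantially after only 5 minutes at 95 °C, probably through precipitation of protein-linked glycans. Boiling every tube would hide that drop. Digests will therefore receive 5 minutes on ice, centrifugation (4,000 × g, 15 minutes, 4 °C) and cold filtration through low-binding 0.2 µm membranes. Aliquots will be snap-frozen and held at −80 °C. As supporting data are few, we will heat extra buffer controls and permit heating only for antibody groups that match unheated controls within replicate variation.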